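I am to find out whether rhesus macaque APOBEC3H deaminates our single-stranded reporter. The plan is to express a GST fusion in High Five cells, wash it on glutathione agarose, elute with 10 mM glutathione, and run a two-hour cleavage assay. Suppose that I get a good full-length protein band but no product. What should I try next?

I would have captured the protein in one state and tested it in another. An enzyme can stop working across such a transition while its chain remains whole, so a good band is no assurance. Here the transition is release from the agarose, and if activity vanished there I would wrongly record that the macaque enzyme ignores our reporter.

There is reason to suspect it. Human APOBEC3H haplotype I, made as a GST fusion in insect cells, can lose all detectable activity on elution, and should be assayed on freshly washed beads. Nobody knows why, and one construct cannot tell me how its relative will behave. Still, I won't call the enzyme inactive from an eluate.

My next move would be a fresh batch, with half eluted and half left bound. I would assay both immediately with 100 nM reporter for two hours at 37°C, keeping the beads suspended and checking on a stained gel that protein amounts match. Catalytic-mutant beads should give nothing. Product from the bound half alone would point to loss during elution, and I would then continue on beads.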